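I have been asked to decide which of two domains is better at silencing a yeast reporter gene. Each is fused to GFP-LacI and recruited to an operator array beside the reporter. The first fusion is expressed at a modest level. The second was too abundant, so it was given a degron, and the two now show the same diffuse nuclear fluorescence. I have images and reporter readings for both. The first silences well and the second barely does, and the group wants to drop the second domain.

I can't rank the domains until I know that both occupy the array. Degrading bound protein empties operators, so Kd,app = (koff + kdeg)/kon, and equal free concentrations need not recruit equal amounts. LacI dissociates slowly, so a degron could cost tenfold or more, though that estimate rests on one degron. I'll compare background-subtracted spot intensities at matched nuclear background. Then I'll rebuild the second fusion as a stable protein under a weak promoter, confirm that both spots are similarly bright, and repeat the reporter assay before we discard anything.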